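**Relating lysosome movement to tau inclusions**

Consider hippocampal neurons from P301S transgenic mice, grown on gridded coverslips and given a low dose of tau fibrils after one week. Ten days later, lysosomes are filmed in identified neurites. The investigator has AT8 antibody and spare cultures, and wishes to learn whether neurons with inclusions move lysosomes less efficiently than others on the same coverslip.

Choose the fixation before processing recorded cells. Detergent extraction reveals insoluble inclusions but can hide widespread seed-induced staining in their neighbours. With a fraction f of controls equally impaired, the apparent deficit falls to (1 − f) times its true size.

Because this pattern has limited support and laboratories disagree, test spare seeded and unseeded cultures first. Fix in 4% paraformaldehyde without detergent, then permeabilise and label with AT8 and a neuronal marker.

Where AT8 separates them, process recorded coverslips likewise. Set provisional intensity and puncta thresholds at the 95th to 99th percentiles of unseeded P301S neurons. Working blind, distinguish dense somatic inclusions, early diffuse or punctate pathology, and apparently unaffected cells. The last must remain within baseline throughout, including the filmed neurite.

Where AT8 is high regardless of seeding, identify inclusions with MC1, pFTAA or extraction, and omit the early class.

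Compare classes within coverslips, vary the thresholds, and always check transport in negative neighbours against unseeded P301S cultures. A deficit there may reflect unseen pathology or network effects.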